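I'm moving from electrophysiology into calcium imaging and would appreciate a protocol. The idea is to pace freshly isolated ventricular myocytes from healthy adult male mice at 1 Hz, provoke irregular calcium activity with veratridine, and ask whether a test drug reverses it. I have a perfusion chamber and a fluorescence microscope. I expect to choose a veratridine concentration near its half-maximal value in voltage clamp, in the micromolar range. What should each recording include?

Change the concentration first, and begin at 20 nmol/L. In the preparation you describe, that is enough to set off calcium transients between stimuli within minutes. Sodium channel blockers reduce these events, so you have something a drug can act on.

Channel-level potency is a sensible guide when you measure the current itself. However, disturbing an intact, beating cell need not take the dose that modifies half its channels. Higher doses appear to produce irreversible calcium overload and extreme, lasting shortening. With your planned concentration, you risk calling a drug ineffective because the cells were past saving.

The point at which that damage starts isn't established, so if you still want the higher dose, try it on a small scale. Put a few cells in it, a few in 20 nmol/L and a few in vehicle, all from the same isolations. Keep them there for the length of the whole experiment, including the time allowed for washout. Count both extra transients and hypercontracted cells, and favor the dose that keeps events above vehicle while the cells stay alive.

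Each drug recording then goes as follows:

1. Find a cell with regular transients at 1 Hz and none between stimuli.
2. Record its baseline at 20 frames per second, along with the stimulus timing.
3. Superfuse veratridine for more than two minutes while recording.
4. Switch to the same veratridine concentration plus your drug, again for more than two minutes.
5. Return to veratridine alone for a similar period. If events come back, that supports a drug effect over a response that simply faded.
6. Score the last 50 seconds of each stage, counting every peak that does not line up with a stimulus.

Make up your first working solution at 20 nmol/L, and let event counts and survival guide any adjustment.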